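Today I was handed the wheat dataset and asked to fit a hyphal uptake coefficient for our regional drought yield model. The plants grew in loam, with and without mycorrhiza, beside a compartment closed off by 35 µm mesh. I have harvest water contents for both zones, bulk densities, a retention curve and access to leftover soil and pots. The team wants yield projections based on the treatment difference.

The water had to cross mesh in drying loam, and our simulated fields contain no mesh. That matters because contact at the fabric can fail, leaving controls too wet. If hyphae just reconnect the soil, my coefficient would count ordinary flow twice, since the model already computes it. Every drought yield could inherit the error.

So I need baselines before fitting anything. I'll make replicate fungus-free columns, 5 cm high, at the recorded density, with mesh across the centre of half. After saturation they will evaporate upward, with logged tensiometers 1.25 cm either side of centre and two weighings a day.

For conductivity I'll use K = q/(Δh/Δz − 1), with q being half the volume evaporated per area and time, Δh the lower matric head minus the upper in centimetres, and Δz 2.5 cm. I'm looking for a steeper head difference across mesh at similar flux, at the wheat's moisture levels. Our retention curve alone can't settle that. If the columns agree throughout, I can drop this correction.

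Next I'll take each pot's root-zone moisture separately, because colonized pots may be drier overall. I'll convert it to potential, treat that as the upper reading, and convert the corresponding lower readings into two predicted moistures. Anything past tensiometer range gets flagged.

Do controls land on the mesh prediction? If not, I can't trust the calibration yet. If so, my fitting target is the no-mesh prediction minus the observed colonized moisture, with uncertainty for replicates, distance and drying rate. If that is indistinguishable from zero, the projections must include zero extra uptake.

The fungus could still help through soil structure. I'll measure retention and conductivity on intact colonized and control cores without mesh, comparing at equal water content and equal potential. Any change belongs in the hydraulic parameters. I'll also tell the team that bridging is inferred, and from little evidence.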